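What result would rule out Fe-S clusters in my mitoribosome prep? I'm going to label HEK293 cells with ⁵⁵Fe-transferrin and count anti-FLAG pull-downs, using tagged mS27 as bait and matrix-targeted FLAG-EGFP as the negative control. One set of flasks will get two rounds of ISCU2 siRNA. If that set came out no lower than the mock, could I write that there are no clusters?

No. ISCU2-depleted cells take on extra iron, which may push counts up even when clusters exist. Experience differs among labs, so measure lysate and resin ⁵⁵Fe in both lines, with and without confirmed knockdown, and blot for recovery. A fall with constant background and recovery is trustworthy. No fall, with raised lysate iron or background, settles nothing. In that event, knock down the ligating subunits mS25 and bS18m together. If lysate counts stay comparable and bait counts head toward your EGFP control, write that the iron belongs to the particle.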